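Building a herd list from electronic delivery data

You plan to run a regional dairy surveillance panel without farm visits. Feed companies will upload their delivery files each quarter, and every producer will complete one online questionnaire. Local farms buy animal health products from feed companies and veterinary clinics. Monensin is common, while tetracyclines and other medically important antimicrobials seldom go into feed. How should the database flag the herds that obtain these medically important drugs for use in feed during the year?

Request prescriptions and premix sales from every veterinary practice serving each herd, and compare them with your flagged list, herd by herd. Include handwritten prescriptions and older ones that remain valid.

A premix sold at a clinic never enters a feed company's file. Agreement with the questionnaire is no safeguard, because mill records and a single round of questions can identify identical herds and both leave out buyers. This is known for invoices and interviews in Québec dairy herds, and why the interviews miss those buyers is unknown. The veterinary comparison will show whether your panel has the same gap. With rarely used drugs, about half the herds obtaining them can be missed, but that figure rests on too few herds to serve as a multiplier.

Once you have the records, proceed as follows.

1. Link each prescription to a delivery, a clinic sale or no purchase. Search clinic sales before marking it unfilled.
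2. Link deliveries back to prescriptions. Keep the uploads running, since an occasional feed arrives without a valid prescription for that herd.
3. Flag every herd with a purchase or reported use in any source. Store unfilled prescriptions separately, and remember that buying a drug does not prove it was fed.
4. Compare the sources for medically important drugs alone. Including monensin and other ionophores hides the gap.
5. Before deriving quantities from prescriptions, look for blank fields, concentrations that differ from the delivery, and validity periods entered as treatment durations.

Questions about outbreak treatments and clinic products mixed into feed or milk are worth trying, though they may not recover anyone.

If the clinics reveal extra buyers, add them and make clinic records a standing input. If complete records reveal none, this route has not biased that year's count. If you cannot obtain the records, publish the count as a minimum.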